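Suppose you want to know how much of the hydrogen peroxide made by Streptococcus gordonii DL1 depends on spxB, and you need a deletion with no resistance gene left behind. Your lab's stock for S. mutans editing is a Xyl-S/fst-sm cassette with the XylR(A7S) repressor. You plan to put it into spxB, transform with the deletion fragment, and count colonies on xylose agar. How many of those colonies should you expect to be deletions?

Call those colonies deletions and you will be counting mostly cells that still carry the cassette. Xylose is supposed to turn on a toxin that holds back unedited cells, but at this site in DL1 the A7S version gives essentially no selection. Its sibling, A7T, reduces the count about a thousandfold. In S. mutans both select strongly, so your experience there could never have told you which to pack.

Why the gap? It may come from that one repressor residue, although a second mutation could be to blame.

Here is what you do. Get the A7T cassette, which goes by IFDC4, and insert it at spxB. Sequence all of it after transfer, since these cassettes can collect unintended changes. Then introduce your deletion fragment, select on 1% (wt/vol) xylose, and genotype the colonies.

Change the strain or the locus and you must first plate dilutions with and without xylose, looking for a drop of about a thousandfold and prepared to see none. For spxB in DL1, that question is settled, so switch to A7T and make the deletion.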